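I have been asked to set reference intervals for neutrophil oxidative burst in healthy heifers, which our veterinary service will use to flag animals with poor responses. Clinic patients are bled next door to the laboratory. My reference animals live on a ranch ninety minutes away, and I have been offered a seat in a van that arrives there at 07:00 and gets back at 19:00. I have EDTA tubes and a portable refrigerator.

Bovine neutrophils start dying within hours of collection, even when refrigerated. After twelve hours I should expect about a third to be apoptotic and burst to be depressed. My lower reference limit would sink, letting impaired patients pass as normal. Citrate tubes would not rescue it.

I need isolation underway within three hours of my first draw. Ninety minutes of driving and forty for packing, handover and mishaps leave fifty for bleeding, so I will book separate transport. Since evidence for that deadline is slim, I will check transported tubes against duplicates isolated immediately.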